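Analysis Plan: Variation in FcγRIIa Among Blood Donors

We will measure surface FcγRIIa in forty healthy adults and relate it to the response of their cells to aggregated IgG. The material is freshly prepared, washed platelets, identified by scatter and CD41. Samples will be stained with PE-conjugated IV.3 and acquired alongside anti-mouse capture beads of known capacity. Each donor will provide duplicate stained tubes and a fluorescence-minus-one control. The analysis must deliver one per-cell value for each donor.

Saturating IV.3 can overstate FcγRIIa when the measured cells also carry FcγRIIb, because the antibody then binds both receptors. On such cells, notably basophils, each measurement tube needs pre-blocking with unlabeled aglycosylated 2B6. This study measures platelets, which lack FcγRIIb. There is no second receptor to inflate the count, so we will use standard IV.3 staining without 2B6.

1. IV.3 will be titrated separately on platelets and beads. We will select a concentration on both plateaus, because bead saturation does not establish cell saturation.
2. Fresh, washed platelets will be held in azide-containing buffer, with identical handling for all donors.
3. A validated Fc block will be added to limit Fc-mediated binding. We will first compare staining with and without it to confirm that it does not compete with detection.
4. Saturating IV.3-PE and the CD41 antibody will be added for about 20 minutes, followed by a cold wash. The control will receive everything except IV.3.
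5. Beads will be stained with the same IV.3 concentration in every run and acquired at the same fluorescence settings.
6. Single CD41-positive events of platelet size will be gated, excluding aggregates and leukocytes.
7. Log binding capacity will be fitted against log bead fluorescence. We will confirm that the platelet signals lie within the calibrated range.
8. Stained and control medians will each be converted, the control will be subtracted, and the duplicates will be averaged.

Results will be stated as antibody-binding sites per platelet, recognizing that bivalent binding may undercount receptors by up to twofold. These values will be plotted against each donor's response to aggregated IgG and assessed by rank correlation, with no adjustment for FcγRIIb.

Laboratories disagree about how much IV.3 cross-reacts, but that uncertainty does not affect platelets. Anyone extending this plan to leukocytes should check it by staining B cells and monocytes with and without 2B6.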